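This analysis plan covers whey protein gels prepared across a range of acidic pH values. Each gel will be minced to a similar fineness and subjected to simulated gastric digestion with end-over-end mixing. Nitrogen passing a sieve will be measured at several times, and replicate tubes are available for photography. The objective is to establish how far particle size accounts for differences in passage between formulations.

The primary size measure will come from undisturbed digesta. Gels set near pH 3 can form adhesive clumps that withstand tumbling and are retained, although similarly minced pH 5 gels pass freely. Images of undigested or dispersed material would therefore understate the size presented to the sieve.

At each time, a dedicated tube will be decanted gently and photographed at once, without dilution, staining, rinsing or brushing. Particles moving together on tilting will count as one object, and watershed splitting will be disabled. Diameter will be d = 2√(area/π). The share of area in objects exceeding the aperture will be compared with passage in a matched tube, defined as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Sieve rinsing will be minimal and uniform.

The imaged material will then be dispersed and remeasured. An intact to dispersed ratio of area-weighted medians above one, beyond replicate scatter and a nonsticky control, will suggest clumping. Free amino groups and pH will also be recorded. Because this comparison is untested, a pilot will precede it, and conclusions will apply only to this mixing regime.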